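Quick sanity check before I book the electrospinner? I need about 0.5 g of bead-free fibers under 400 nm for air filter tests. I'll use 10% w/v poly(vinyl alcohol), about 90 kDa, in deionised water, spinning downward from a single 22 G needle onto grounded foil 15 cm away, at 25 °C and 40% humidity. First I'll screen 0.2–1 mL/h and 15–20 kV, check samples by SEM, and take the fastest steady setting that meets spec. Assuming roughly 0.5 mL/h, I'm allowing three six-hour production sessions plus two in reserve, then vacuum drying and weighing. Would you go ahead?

At 10% w/v, each millilitre carries 0.1 g of polymer, so 0.5 mL/h delivers 50 mg an hour. Three sessions put 0.9 g through the needle, and all five put through 1.5 g. To finish with 0.5 g, you need to recover about 56% on the main schedule, or a third using the reserve.

Some solution stays in the syringe and tubing, but that costs a little extra stock and hardly any spinning time. Some dries at the tip and gets wiped away. Spinning downward also lets drips land on the mat and redissolve fibers, though choosing a steady setting screens against that. Wet arrival could fuse fibers too, but 15 cm at 25 °C and 40% humidity is reasonable for aqueous PVA, and your SEM step would show fusion, beads or excess diameter before production. The concentration and molecular weight are well suited to fibers below 400 nm.

In flight, some fiber will stray to the enclosure, although nearby grounded foil should catch most of it. More could stay behind on peeling, which is chiefly a problem for very thin deposits, and six hours onto one collector should give a mat you can handle. PVA will not evaporate under vacuum, so drying just removes water that would otherwise inflate the weight. Even if those losses together took 40%, three sessions would leave 0.54 g.

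The main uncertainty is the rate your screen will support. At 0.3 mL/h, five sessions still deliver 0.9 g, so the reserve absorbs the slowdown. At the very bottom of the range, 0.2 mL/h, they deliver only 0.6 g and you would probably need more time. That is a scheduling risk, but you will know the rate before production starts, and it doesn't justify booking for the worst case now.

Yes, I would go ahead. The screen already tests fiber quality, and the two reserve sessions give sensible room for ordinary losses, so book the electrospinner as planned.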